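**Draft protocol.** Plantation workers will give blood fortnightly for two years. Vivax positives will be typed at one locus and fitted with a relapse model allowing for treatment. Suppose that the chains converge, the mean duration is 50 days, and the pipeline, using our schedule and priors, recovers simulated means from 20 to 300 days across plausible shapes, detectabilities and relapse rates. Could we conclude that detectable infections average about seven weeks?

**Comments.** One observed type could represent either an unbroken episode or a succession of them. Where data cannot tell these apart, the model's leaning sets the answer. Single-locus vivax fits commonly carve long infections into short ones connected by relapses, leaving only a lower bound.

For that to explain this result, long true durations would have to produce estimates near 50 days. Under the stated supposition they don't, since means up to six times as long come back correctly. The ordinary reading is therefore justified.

1. Run the fit as drafted.
2. Report the 50-day mean with its two-sided credible interval and the recovery results.
3. Conclude that infections remain detectable by genotyping for about seven weeks on average.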